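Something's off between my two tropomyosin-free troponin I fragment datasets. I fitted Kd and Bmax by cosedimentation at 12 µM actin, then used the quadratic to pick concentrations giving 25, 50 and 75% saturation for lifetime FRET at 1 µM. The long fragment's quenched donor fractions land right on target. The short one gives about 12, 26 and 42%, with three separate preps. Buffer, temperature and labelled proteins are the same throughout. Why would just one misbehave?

My best bet is that less short fragment is bound at 1 µM actin than its fit predicts. Cosedimentation Kd and Bmax are apparent constants that may transfer between actin concentrations for one construct but not another. The quadratic only corrects for depletion.

Also, at 12 µM actin, if that's well above Kd, cosedimentation defines Kd poorly, and that error matters at 1 µM. For example, assuming one site per actin, a fitted Kd of 0.3 µM and a true one of 1.6 µM give almost exactly your numbers. The long fragment may bind tightly enough to hide the same error. Bundling or self-pelleting could also exaggerate the short one's affinity.

The other good candidate is a ceiling on quenching, since your values are all roughly half the target. Incomplete acceptor labelling would do that, as would a bound state with the acceptor out of range, or each short fragment quenching fewer donors.

To separate them, repeat the cosedimentation for both fragments at 1 µM actin across your FRET range, with no-actin and low-speed controls. Use about 200 µL for measurable pellets, or pellet the actual FRET samples. Fit against free fragment, then plot quenching against measured occupancy. If the two datasets now agree, the predicted occupancy was wrong.

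If they still differ, titrate the short fragment to 15 or 20 µM at 1 µM actin, with acceptor-only blanks. If quenching levels off around 55 to 60%, check labelling by absorbance or intact mass, and relabel if it's low. If labelling is complete and the pellets confirm full binding, normalize to that plateau for occupancy, and consider a real difference in binding geometry.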